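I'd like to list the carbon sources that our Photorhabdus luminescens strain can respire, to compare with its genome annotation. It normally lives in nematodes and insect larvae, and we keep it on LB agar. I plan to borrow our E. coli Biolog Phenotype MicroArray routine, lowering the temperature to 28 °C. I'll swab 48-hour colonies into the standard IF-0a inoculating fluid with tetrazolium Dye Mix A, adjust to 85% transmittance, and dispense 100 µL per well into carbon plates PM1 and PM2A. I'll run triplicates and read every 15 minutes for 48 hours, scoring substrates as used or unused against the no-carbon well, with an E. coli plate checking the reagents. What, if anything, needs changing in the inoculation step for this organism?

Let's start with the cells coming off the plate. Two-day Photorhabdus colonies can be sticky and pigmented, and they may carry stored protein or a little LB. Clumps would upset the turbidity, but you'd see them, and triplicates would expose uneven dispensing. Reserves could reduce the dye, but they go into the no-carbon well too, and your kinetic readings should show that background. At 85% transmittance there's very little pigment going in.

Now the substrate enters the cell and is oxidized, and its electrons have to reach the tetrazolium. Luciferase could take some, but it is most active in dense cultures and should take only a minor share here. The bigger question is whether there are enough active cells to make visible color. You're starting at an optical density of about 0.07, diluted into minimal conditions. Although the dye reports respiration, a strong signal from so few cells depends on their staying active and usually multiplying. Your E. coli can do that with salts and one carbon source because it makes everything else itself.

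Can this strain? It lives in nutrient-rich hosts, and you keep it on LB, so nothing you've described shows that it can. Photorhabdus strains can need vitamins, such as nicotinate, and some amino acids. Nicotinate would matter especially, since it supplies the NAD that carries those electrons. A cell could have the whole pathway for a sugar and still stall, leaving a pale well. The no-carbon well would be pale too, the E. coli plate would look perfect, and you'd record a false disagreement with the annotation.

But I've been treating IF-0a as merely empty, and we haven't established that. Could the cells stall in it even when they're properly fed? They'll sit in it for the whole 48 hours, and your only evidence that it's benign comes from a different organism. If it isn't, we could keep adding nutrients and still undercount substrates.

No amount of thinking about nematodes or insects would settle this. It's been observed experimentally in Photorhabdus that IF-0a can hamper both growth and respiration. Support for that is slim and the reason isn't known, but it's enough that I wouldn't trust a negative well in that fluid.

So swap it for an M9 base with the ammonium left out, using 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8. Put in your dye at 1× and 0.05% w/v Casamino Acids, since these bacteria appear unable to rely on inorganic nitrogen. You can see the difference for yourself by splitting one batch of cells between the two fluids, keeping the additions identical and testing each with and without mannose. Start the full run once M9 gives strong mannose color over a quiet blank.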